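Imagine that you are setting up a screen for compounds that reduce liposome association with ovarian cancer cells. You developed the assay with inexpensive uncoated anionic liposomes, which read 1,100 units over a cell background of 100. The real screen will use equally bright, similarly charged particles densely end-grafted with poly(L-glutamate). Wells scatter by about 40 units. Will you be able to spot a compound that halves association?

You might say yes, expecting a drop of 500 units. But that window belongs to the bare particle. A dense poly(L-glutamate) graft can act as a shield, leaving relative association, r, near 0.1. Your control becomes background plus r times the net bare signal, which is 200. A hit reads 150, barely outside the scatter.

Now adsorb that polymer over poly(L-arginine), and association can climb to ten times bare. Attachment matters that much. Please don't conclude that grafts always shield, though. Lipid-linked hyaluronan can promote uptake by CD44-rich liver cancer cells, and our tenfold rules have only one ovarian line behind them.

So, before screening any formulation, put it beside bare particles on your own cells. Use one, three, ten and twenty times the normal dose. Remove background, adjust for brightness, and take coated over bare signal per dose in the linear region. That is your r, and about 1/r times the dose should reopen the window. Verify that it does, with healthy cells and clean washes. If it saturates first, choose bare or layered particles.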